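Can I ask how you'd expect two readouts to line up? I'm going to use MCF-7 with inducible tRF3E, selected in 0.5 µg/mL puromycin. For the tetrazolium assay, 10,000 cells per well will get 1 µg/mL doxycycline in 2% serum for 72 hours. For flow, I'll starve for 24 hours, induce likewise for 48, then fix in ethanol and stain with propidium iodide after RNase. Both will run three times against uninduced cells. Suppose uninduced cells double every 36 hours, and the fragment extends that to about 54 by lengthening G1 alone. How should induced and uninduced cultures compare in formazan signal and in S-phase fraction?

Both predictions start from the cycle times. In 72 hours, uninduced cells double twice, reaching about 40,000 per well, while induced cells double 1.33 times, reaching about 25,000. That is a ratio of 0.63, or slightly higher allowing for the fragment to accumulate. S phase lasts just as long as before but occupies less of the cycle. If it takes roughly ten hours, its share falls from about 28% to 19%.

Doxycycline itself deserves a thought, because only your induced cells receive it, and it can inhibit mitochondrial translation and alter tetrazolium reduction. At 1 µg/mL, I'd expect a modest effect beside a 37% difference in cell number. Signal per cell would have to rise by about 60% to hide that difference. Empty-vector or parental cells with and without doxycycline would measure its contribution when you come to attribute the effect to tRF3E.

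Starvation could also leave a synchronised cohort, so that your single harvest catches delayed, induced cells in S while the controls have returned to G1. Reversing the comparison would require a substantial cohort to stay together for two days and reach S at that moment. A day of starvation only partly synchronises MCF-7, release into 2% serum is gradual, and G1 lengths vary widely between cells. Residual synchrony could therefore alter the size of the gap, but reversal is less likely. An unstarved pair would check this if you need an exact ratio.

I'd expect both readouts to fall together. Induced cultures should give roughly 60–70% of the uninduced formazan signal and about two-thirds of the S-phase fraction, with the latter estimate less precise. Their G1 fraction should be higher and G2/M somewhat lower, with no increase in sub-G1 cells needed to explain the lower signal.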